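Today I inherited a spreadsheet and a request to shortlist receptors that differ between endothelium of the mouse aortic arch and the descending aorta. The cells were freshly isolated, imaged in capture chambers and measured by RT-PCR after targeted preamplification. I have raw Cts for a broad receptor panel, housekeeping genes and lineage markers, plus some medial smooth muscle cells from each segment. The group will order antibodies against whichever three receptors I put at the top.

I should define endothelium by its Myh11 level relative to the medial cells, and verify it with other genes, before ranking anything. Preamplification can reveal a little Myh11 in every aortic endothelial cell, so insisting on none might leave nothing to compare. Skipping the filter is no better, since a sort can contain a tenth or more unwanted cells, and uneven contamination would look like a regional difference.

First I will check that the assays span introns, because genomic DNA in these lysates can give signal in any cell type. I will keep imaged singlets with both Gapdh and Hprt, then compute expression as 2^(24 − Ct), taking 24 as the detection limit and entering zero for undetected reactions.

Next comes the step that matters most. Before any lineage exclusion, I will plot Myh11 for candidates and medial cells from each segment. A few candidates as strong as muscle would suggest contaminants or doublets. If nearly all are faintly positive, I will average the two populations' median Cts and use that as my starting cutoff, provided it sits in a clear gap. Cdh5-positive cells stay if their Myh11 is later than that or undetected. Overlapping cells get marked ambiguous.

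I then want independent agreement. My retained cells should mostly express Gpr116 and Eltd1, with Lgr6 and Mrgprf low or missing. Cells strong for both pairs are suspected doublets. Ptprc can remain a simple exclusion if it has no general background.

Finally, I will tabulate losses by marker and segment, investigate any rule that takes most cells, and redo the ranking with the cutoff one or two cycles either way. I won't recommend an antibody for a receptor that tracks leftover Myh11. Any diseased animals would need their thresholds rechecked.

The evidence for this background is slim and its origin unknown. If my plot doesn't show it, I will use strict exclusion.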